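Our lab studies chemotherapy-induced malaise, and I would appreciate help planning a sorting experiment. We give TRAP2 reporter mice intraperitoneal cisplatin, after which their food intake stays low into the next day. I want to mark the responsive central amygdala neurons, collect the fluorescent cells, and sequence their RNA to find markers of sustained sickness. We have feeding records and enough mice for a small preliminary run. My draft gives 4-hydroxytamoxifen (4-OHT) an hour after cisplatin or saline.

Spend the preliminary run on finding when a saline injection stops leaving a mark. Your target responds to being gripped and injected, and CreER made during that response will still be available at one hour. Those neurons would enter your sorting tube looking exactly like sickness neurons. Sustained malaise gives you a chance to wait them out.

1. Accustom the mice to handling over five days. Keep them in individual cages from three days before labeling until the day after, and inject them awake, since general anesthesia recruits central amygdala cells.

2. Set up five groups. Two get cisplatin and two get saline, with 4-OHT following at either two or five hours. The last gets nothing except 4-OHT.

3. Make the 4-OHT just before use, at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. The intraperitoneal dose is 50 mg/kg, or 0.25 mL for a 25 g mouse. Oil releases it differently and would need its own timing check.

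4. Section these brains once the reporter is expressed. Score left and right subdivisions separately at equivalent rostrocaudal positions.

5. Verify that cisplatin leaves primary visual cortex labeling unchanged. If so, divide each animal's amygdala cell density by its cortical density to correct for individual background.

6. Select the interval where saline is close to the 4-OHT-only group and normalized cisplatin labeling clearly exceeds saline, with animals as replicates. Accept a smaller sorting yield for that separation.

The five-hour candidate is borrowed from formalin pain, where the evidence is itself thin. Cisplatin has its own time course, and reduced feeding does not prove that these neurons stay active. If neither interval separates the groups, revisit timing before sequencing. Describe any markers from late dosing as belonging to the later response, because neurons that fired only at the start may be absent.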